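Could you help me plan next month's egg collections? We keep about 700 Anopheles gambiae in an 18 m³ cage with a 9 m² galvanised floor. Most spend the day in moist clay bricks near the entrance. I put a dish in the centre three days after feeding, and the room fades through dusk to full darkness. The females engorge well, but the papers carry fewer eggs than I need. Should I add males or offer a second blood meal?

First move the dish next to the bricks and keep a dim light on it all night. In a large, dark cage, Anopheles gambiae often lay on a reflective floor. The likely explanation is that the metal passes for water while the dish is difficult to locate. Your females could be mating and producing eggs normally, in which case extra males or blood would miss the problem. Your dusk fade does not help single out the dish, because it lights the whole cage.

1. On collection day, two to three days after feeding, clean and mark several floor patches of known area, both near the bricks and farther away.
2. Soak a sponge in water, put it in a Petri dish about 16 cm wide and lay filter paper over it. You do not need open water.
3. Set it beside the bricks before dusk, where you can reach it from the door.
4. Direct a cool lamp at it, just bright enough to make it visible, and shield the surrounding metal from the beam.
5. Let the room lights cycle normally, but confirm that the lamp stays powered after they go out.
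6. In the morning, take out the dish, switch off the lamp and count the eggs on the paper and in the patches.
7. Estimate floor eggs as patch eggs × 9 m² / total patch area in m². Your capture fraction is dish eggs / (dish eggs + floor eggs).
8. Keep about 200 eggs wet and score hatching after three days. An established colony can reach about 85–90%.

This advice comes from experience with one strain background, and neither the mechanism nor the best brightness or colour is established. Alternate a few settings, including no lamp, and retain the faintest that captures most eggs. If dish and floor together still yield little, or hatching is poor, then look into feeding and mating.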